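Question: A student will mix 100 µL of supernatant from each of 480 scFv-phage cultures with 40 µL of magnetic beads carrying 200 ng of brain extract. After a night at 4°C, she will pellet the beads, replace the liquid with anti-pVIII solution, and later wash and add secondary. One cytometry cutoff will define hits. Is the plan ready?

Model answer: The plan fixes sample volume but leaves concentration free, and detects a component present in good and bad samples alike. Under those conditions, nonspecific attachment can lift the most concentrated samples over a common cutoff.

Here that component is pVIII. Washing away free phage before staining can give high background near 10^10 phage/mL, and replacing the liquid may do the same, so productive nonbinders may be scored as hits.

She should leave the liquid in place. Unbound phage probably divert excess antibody from those stuck on the beads, and their presence can hold background down across titres while leaving binders bright enough to find. She should add anti-pVIII straight in at 1 µg/mL, shake for one hour at room temperature, and only then spin and wash. The screen is ready once scFv-free phage at 10^8 to 10^10/mL, stained both ways, have shown which baseline is flatter and tighter.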